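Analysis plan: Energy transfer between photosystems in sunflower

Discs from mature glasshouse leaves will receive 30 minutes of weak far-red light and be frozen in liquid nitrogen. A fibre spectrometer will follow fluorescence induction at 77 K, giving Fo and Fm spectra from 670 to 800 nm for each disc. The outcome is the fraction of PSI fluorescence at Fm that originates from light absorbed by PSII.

Channel selection. We will compute R = (Fm − Fo)/Fm at 690 nm and at 10 nm intervals over 730–780 nm. The bottom of the resulting trough, expected around 750 nm, will define the PSI channel. Neither the emission peak nor the longest wavelength is a safe default, since a smooth PSII tail runs underneath the PSI band and persists after it. That light would be counted as transfer.

Residual PSII. Its share of Fm will be modelled from the recorded spectrum as γ(λ) = (a + bλ)/Fm(λ). Least-squares fitting of R(λ) = γ(λ)R690 + [1 − γ(λ)]RI over the trough will yield a, b and RI, the value for uncontaminated PSI. Acceptable fits must reproduce the trough, place RI beneath all observed R, and keep γ between zero and R/R690.

Outcome. At the selected channel, S = (R/R690 − γ)/(1 − γ).

Sensitivity. As γ is not directly measured, we will refit with a gently curved, declining tail and tabulate S for γ = 0–0.20. We assume purely PSII emission at 690 nm, wavelength-independent Fv/Fm for each photosystem, and constant intrinsic PSI fluorescence.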